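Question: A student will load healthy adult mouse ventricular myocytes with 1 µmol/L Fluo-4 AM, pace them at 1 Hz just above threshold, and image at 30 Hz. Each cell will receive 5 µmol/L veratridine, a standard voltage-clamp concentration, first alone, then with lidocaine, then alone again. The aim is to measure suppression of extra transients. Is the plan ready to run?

Model answer: One setting has been imported from a method that prevents knock-on effects. Once those effects are allowed to accumulate, much less input may give the same or a greater response.

An unclamped myocyte probably retains some of the extra sodium from each beat, and gains calcium as a result. At the planned dose it will hypercontract, and lidocaine will have nothing recoverable to act on.

The plan therefore needs a dose pilot. In these cells, veratridine near 20 nmol/L can cause unpaced transients within minutes, and higher doses cause irreversible overload, so the clamp concentration is over a hundredfold too high. Since the low figure is approximate, the student should begin there, count off-stimulus peaks in continuous 50-second records, and adjust in small steps until events persist in cells that survive all three treatments.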